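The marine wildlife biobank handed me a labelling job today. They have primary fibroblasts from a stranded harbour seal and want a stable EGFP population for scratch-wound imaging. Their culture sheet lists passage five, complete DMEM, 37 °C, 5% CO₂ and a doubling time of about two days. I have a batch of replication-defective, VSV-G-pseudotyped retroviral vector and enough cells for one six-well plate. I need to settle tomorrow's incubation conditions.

Do I need a separate temperature for the infection? That matters with cool-grown cells, such as sea turtle fibroblasts kept near 26 °C, where a mammalian retroviral vector performs poorly unless the culture is warmed overnight. These seal cells already live at 37 °C, so the temperature that suits them also suits the vector. I'll follow our ordinary biosafety level 2 routine: add vector and polybrene to subconfluent cells, leave the plate overnight in its usual incubator, feed it in the morning and look for fluorescence after about three days.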